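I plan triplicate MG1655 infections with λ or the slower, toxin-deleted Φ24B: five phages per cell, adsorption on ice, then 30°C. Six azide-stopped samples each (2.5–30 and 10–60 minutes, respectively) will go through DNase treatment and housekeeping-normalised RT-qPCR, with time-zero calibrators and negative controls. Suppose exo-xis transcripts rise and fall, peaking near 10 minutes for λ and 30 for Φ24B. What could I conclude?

You could conclude that both phages express the exo-xis region transiently during infection, and that its transcripts peak roughly 20 minutes later for Φ24B than for λ under these conditions. That fits early expression in both, with the delay matching the slower development of Φ24B.

The different sampling windows would matter if either had missed the main burst of expression. A window that opened too late would show only a decline, and one that closed too early would show only a rise. Here, each series rises and falls, with its maximum well inside the sampled range. The windows also overlap from 10 to 30 minutes, when λ transcripts are falling while Φ24B transcripts are rising, so the choice of windows cannot have produced the difference. With six samples, each peak is located only to within the neighbouring time points, which is enough for a separation this large.

Adsorption on ice gives the infections a common starting point, and five phages per cell should infect nearly all cells if adsorption is efficient. DNase treatment and clean negative controls support reading the signal as RNA, as does its decline when phage DNA would be accumulating. Because each curve is scaled to its own time-zero calibrator, the comparison is one of timing and shape. Report a similar rise and fall in both, peaking at about 10 minutes for λ and about 30 minutes for Φ24B at 30°C.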